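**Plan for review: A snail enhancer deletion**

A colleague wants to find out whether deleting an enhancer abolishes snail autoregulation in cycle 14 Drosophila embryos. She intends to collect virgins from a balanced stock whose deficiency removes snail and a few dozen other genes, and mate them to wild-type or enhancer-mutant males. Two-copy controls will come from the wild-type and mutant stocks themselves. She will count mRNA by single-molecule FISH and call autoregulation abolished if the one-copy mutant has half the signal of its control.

**Review:** Add the crosses with the sexes reversed. With deficiency mothers, the snail ratio runs about 0.25 above its value with deficiency fathers, and an enhancer mutant can shift as much as wild type. A mutant that reads 0.5 one way could read 0.75 the other, changing her verdict from abolished to partly retained.

She should mate deficiency males to females of the same genotype as the mothers of each control group. Stage-matched embryos from both directions should be stained together with the controls and with genotyped two-copy siblings from the wild-type crosses. The siblings will show whether expression changes without loss of a copy. For each genotype and direction, she should divide the mean one-copy count by the mean two-copy count to get R. The share of lost expression recovered is 2R − 1.

If the directions agree closely enough for her purpose, she can use either. Otherwise she should present both, with the paternal ratio as her working estimate.

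Why would the deficiency mothers give more signal? My best guess is that their own genotype raises expression in their embryos, perhaps through a lower dose of nearby oogenesis genes, or perhaps through the balancer or stock background. Mothers carrying only the balancer would help narrow this down.

An allele that is transcribed but makes no working protein would be a useful assay check, as it should read near 0.5 if compensation needs feedback. It cannot vouch for her other genotypes.

If she only wanted to show that the mutant compensates less than wild type, one consistent direction could do, since that gap holds roughly steady. The word "abolished" depends on the ratio itself. Approve the plan with both directions included, and require a precise snail deletion to verify the value before she uses that word.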